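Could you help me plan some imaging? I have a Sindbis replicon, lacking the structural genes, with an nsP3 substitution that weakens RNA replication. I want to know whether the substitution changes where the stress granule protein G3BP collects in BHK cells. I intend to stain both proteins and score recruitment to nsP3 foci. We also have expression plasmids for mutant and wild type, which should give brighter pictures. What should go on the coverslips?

Your mutant replicates poorly, so it differs from wild type in more than one residue. It probably makes less nsP3 too, and either shortfall might change the G3BP pattern.

Plasmids remove replication from the comparison, but they can mislead you about replicating cells. In hepatitis C, some NS5A mutants cluster when made from plasmids yet fail to cluster in replicons. Equally weakened mutants make a more direct control. For at least one isolate replicating in Huh7 cells, NS5A S225A gathers around the nucleus while the similarly impaired P315A stays dispersed, so weakness alone cannot account for the gathering. Labs have not all obtained the same localization results, and Sindbis needs a test of its own.

1. Pick existing replicon mutants with known RNA replication defects. Take them from regions away from your substitution, since neighbors may share its phenotype, and avoid the G3BP-binding region.
2. Measure replicon RNA by RT-qPCR and nsP3 by Western blot at the hour you intend to image. Keep, ideally, two mutants that match yours on both. This step matters most, because a healthier control leaves the original doubt intact.
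3. Fix and stain wild type, your mutant and the controls together, and use identical microscope settings.
4. Code the slides and select cells at random, comparing those with similar total nsP3 staining.
5. Record where G3BP sits separately from how much signal there is.
6. Use the plasmids as a supplement, checking either a normal or an altered pattern against the replicons.

If a control shifts G3BP too, you have not shown specificity, so try another control and examine plasmid expression beside wild type. If only your mutant shifts it, and that holds against both controls in independent repeats, report a mutation-specific change in G3BP recruitment.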